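Leaf injection is meant to reveal which pectate lyase, a wall-digesting enzyme, softens tissue best. However, these enzymes prefer very different acidities, and a common buffer can nearly silence a good one. In general, failing under another candidate's conditions does not establish weakness.

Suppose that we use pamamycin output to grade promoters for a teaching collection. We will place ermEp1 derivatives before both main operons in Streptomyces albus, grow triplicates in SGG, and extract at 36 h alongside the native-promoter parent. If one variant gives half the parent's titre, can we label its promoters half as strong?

Again, one condition serves candidates whose optima may differ, so a mismatch can pass for a defect.

| Leaf assay | Promoter assay |
|---|---|
| Enzymes | Strains |
| Common pH | Extraction at 36 h |
| Preferred pH | Each strain's peak time |
| Little softening | Low titre |

We could conclude only that less product had accumulated by 36 h, when the parent is around its peak. Strong promoters might be mislabelled as weak.

Even strong, nominally constitutive ermEp1 derivatives can defer production from about 12 h to 24 h and prolong it by days. Titre also depends on balance between operons, so moving the harvest is insufficient. Fuse each promoter to a reporter, sample every 12 h for at least 96 h, subtract promoterless activity and divide by dry biomass. Record timing, strength and each pair's balance separately.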